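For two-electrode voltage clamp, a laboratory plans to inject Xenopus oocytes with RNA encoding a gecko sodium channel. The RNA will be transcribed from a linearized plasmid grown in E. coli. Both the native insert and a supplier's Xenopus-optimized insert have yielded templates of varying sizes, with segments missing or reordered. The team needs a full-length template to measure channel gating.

The telling detail is that both versions broke in bacteria, before any oocyte was involved. Bacterial instability depends on nucleotide sequence, whereas the experiment needs only the protein preserved. Expression optimization can leave troublesome nucleotides in place. Changing as many as possible should therefore improve the odds of removing them without knowing where they lie. Choose synonymous codons farthest from the native sequence, break ties against the failed synthetic version, remove new repeats and promoter-like motifs, and synthesize without further optimization. Support comes only from frog genes, so sequence the regrown template before transcribing.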